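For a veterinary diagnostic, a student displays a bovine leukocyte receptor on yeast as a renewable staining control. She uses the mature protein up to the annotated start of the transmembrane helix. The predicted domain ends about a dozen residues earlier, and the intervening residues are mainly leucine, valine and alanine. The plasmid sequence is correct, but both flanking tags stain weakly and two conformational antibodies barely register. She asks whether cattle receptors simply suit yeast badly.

**Question 1. Why is her conclusion premature?**

Her insert includes a hydrophobic stretch beyond the fold. Such a stretch, like a retained native signal peptide, can sharply lower both tags and almost eliminate conformational binding. It probably makes the entire fusion aggregate inside the cell, so even the N-terminal tag dims.

**Question 2. What should she do next?**

She should build a version without the stretch, cutting at a nearby exon junction if possible and preserving structural cysteines and needed epitopes. She should induce both versions three times, set voltages on a well-displayed control, and divide each geometric mean by the trimmed value. Low ratios for both tags indicate poorer display, and lower antibody ratios suggest poorer folding too. The supporting evidence covers only one protein, so she needs this test.

**Question 3. What if the tags recover but binding stays weak?**

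The fold may also be unstable. She should mutagenize the trimmed gene at about three nucleotide changes per copy, sort for binding relative to display, and check hits with an independent antibody, heat denaturation and size-exclusion chromatography.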